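A hole in a young minipig's skull doesn't stay over the same patch of brain. As the bone remodels, labelled spots near its outer rim can disappear beneath it, and look like failed labelling. The advice is to locate them by the brain's own blood vessels.

In developing fly wings, certain slow-growing cells occupy less territory in males than in females. No one knows why, but a sample with extra females can mimic a successful treatment. These cases share no mechanism, only a comparison whose two sides contain different things.

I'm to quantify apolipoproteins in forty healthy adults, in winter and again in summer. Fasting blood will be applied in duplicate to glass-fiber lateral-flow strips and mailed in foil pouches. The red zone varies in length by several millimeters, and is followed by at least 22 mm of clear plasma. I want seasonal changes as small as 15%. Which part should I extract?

I must choose a portion of something whose internal boundary moves. If portions differ, an uneven mix of them between visits will imitate an effect. A cut measured from the strip's end would be my skull hole, and the red edge is my vessel map.

As with the flies, I can control a difference that I can't explain. The 5 mm next to the red cells can yield nearly double the protein per area, so the season that catches more of it will read high.

Once I've mapped our strips, I'll cut at 5 and 20 mm from each red edge and extract that entire piece. Recovery still slopes gently there, which rules out small punches. Offsets common to all proteins get corrected by normalizing to total protein, with raw values kept to preserve real differences between people and seasons.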